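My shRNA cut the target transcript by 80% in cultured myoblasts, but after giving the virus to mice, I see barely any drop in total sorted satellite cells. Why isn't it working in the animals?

Most likely the virus reached only a small fraction of the satellite cells, and the uninfected majority is hiding the knockdown. If 10% are infected and each loses 80% of the transcript, the whole population drops by just 8%, which qPCR won't resolve. Adult satellite cells are mostly quiescent and sit beneath the basal lamina, so they are much harder to infect than myoblasts.

The quickest test is to sort reporter-positive and reporter-negative satellite cells separately, and compare them with reporter-positive cells from control shRNA mice. A few hundred to a thousand cells sorted directly into lysis buffer can suffice with a low-input kit. Without a reporter, measure vector copies in the sorted cells' DNA.

If positive cells are rare but show good knockdown, improve delivery or analyze only those cells. Simple retroviruses favor dividing cells, so give them about two to three days after injury, unless you're studying quiescence, which injury ends. With RCAS and TVA-expressing satellite cells, concentrated virus by tail vein on three consecutive days can label enough cells to score without injury. This varies between labs, so first check what fraction of Pax7 cells a control virus labels at three weeks, and that they stay MyoD-negative. Lentivirus also does better in activated cells, while AAV tends to favor fibers.

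If positive cells show little knockdown, suspect weak expression from a single copy or promoter silencing. Retest the hairpin in myoblasts at under 20% infection, sorting the positives, and change the hairpin or promoter if it falls short. Harvest earlier too, since knockdown cells may differentiate or die and vanish from your gate.

If you need the gene removed throughout resting satellite cells, a floxed allele with Pax7-CreER is more dependable.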